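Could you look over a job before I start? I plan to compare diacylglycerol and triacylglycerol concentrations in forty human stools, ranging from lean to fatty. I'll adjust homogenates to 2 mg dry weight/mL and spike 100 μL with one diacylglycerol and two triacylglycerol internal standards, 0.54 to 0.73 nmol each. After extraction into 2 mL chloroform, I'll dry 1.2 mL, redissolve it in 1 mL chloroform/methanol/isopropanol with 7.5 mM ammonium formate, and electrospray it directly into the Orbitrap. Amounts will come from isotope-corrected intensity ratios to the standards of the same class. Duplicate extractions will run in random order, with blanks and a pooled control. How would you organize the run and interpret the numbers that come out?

With direct infusion, the first thing to work out is whether the fatty stools could overload the spray or the Orbitrap. Each extraction contains 0.2 mg dry stool, and you carry 60% into 1 mL, giving the extract of 0.12 mg per mL and standards at about 0.3 to 0.4 µM. As rough estimates, stool containing 1% triacylglycerol by dry weight would give 1.4 µM, and one containing 10% would give 14 µM. These are dilute solutions. Standards and analytes of the same class also spray together, so suppression largely cancels in their ratio. To distort severalfold differences between stools, it would have to affect them very unequally or push the standards toward noise, which is unlikely at this loading.

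Uneven sampling is a more plausible nuisance, since a small aliquot can catch or miss a fatty food particle. Mix immediately before pipetting. Your duplicates should expose the affected specimens, and occasional scatter is unlikely to obscure a range from lean to fatty.

I would go ahead as planned. Keep homogenates cold with short, uniform handling times, randomize the eighty extracts, and run the pool at the start, about every ten injections and at the end. Include blanks with standards in each batch and solvent injections to monitor carryover. Quantify the ammonium adducts, multiply each corrected ratio by the nanomoles of standard added, subtract the blank and divide by 0.2 mg. No correction is needed for the 1.2 mL transfer, because the standards share it. Assign the triacylglycerol standards consistently, watch their mutual ratio, and repeat duplicates that differ by more than roughly 20%.

Sum the species above the quantification limit and report each class in nmol/mg dry weight. Response varies somewhat with chain length and unsaturation, so absolute amounts are approximate, but differences well beyond duplicate scatter can be read as real differences among the homogenates.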